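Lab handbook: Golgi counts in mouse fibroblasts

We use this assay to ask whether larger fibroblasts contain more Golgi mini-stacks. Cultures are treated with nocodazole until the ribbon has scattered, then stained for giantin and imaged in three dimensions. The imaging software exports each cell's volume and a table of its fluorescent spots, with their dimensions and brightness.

Most people simply count spots, but stacks can stay paired. If half the spots are pairs, counts fall a third short and per-stack content reads 1.5-fold high.

1. Calibrate single-stack length, l, because the starting value of 0.6 μm is endothelial.
2. Measure each spot's length, L, after deconvolution, because blur enlarges it.
3. Sum n = max(1, round(L/l)) per cell, so pairs count twice. Divide summed content by this total for per-stack amounts.
4. Check some long spots by super-resolution, because findings differ between labs and fibroblasts may behave differently.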